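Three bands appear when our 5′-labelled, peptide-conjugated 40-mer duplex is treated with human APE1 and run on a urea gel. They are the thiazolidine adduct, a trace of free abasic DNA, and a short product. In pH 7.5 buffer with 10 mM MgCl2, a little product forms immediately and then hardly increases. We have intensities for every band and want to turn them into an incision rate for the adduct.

Start from the sources of product. Adduct A is incised with rate constant k and reverts to abasic DNA with rate constant r. Free abasic DNA is cut almost instantly into the same labelled product, so an early burst may be only contamination. The adduct itself obeys dA/dt = −(k + r)A, giving ln(A/A₀) = −(k + r)t. Measure A as a fraction of lane signal, estimate r without enzyme, and subtract, fitting distinct phases separately.

Crucially, k belongs to the buffer as well as the lesion. In 10 mM magnesium it is close to zero even with micromolar APE1, so these lanes cannot establish resistance. Repeat in parallel at pH 6.8 with 0.1 mM MgCl2, allowing for stock EDTA, and sample for 40 minutes at 30°C. Titrate the enzyme, expecting k to level off by about 20 nM at a few hundredths per minute. That estimate comes from one short peptide adduct, so find your own plateau and then extend the time.

The equation cannot show whether peptide was attached at cleavage. Establish that with a 3′ label, which should reveal a fragment slower than the ordinary abasic product. Report k with its buffer.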